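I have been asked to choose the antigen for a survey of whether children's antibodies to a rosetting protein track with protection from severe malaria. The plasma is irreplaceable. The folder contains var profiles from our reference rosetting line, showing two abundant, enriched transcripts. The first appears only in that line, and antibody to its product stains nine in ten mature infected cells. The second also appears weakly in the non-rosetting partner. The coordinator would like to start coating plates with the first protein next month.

My survey could measure antibodies to the wrong protein. Despite its exclusivity and staining, the first variant might merely ride on cells whose rosettes depend on the second. Before thawing plasma, I will make both NTS-DBLα domains, raise IgG against both, and compare erythrocyte binding and rosette disruption in parallel with irrelevant-variant controls. Weak transcription in the partner line does not disqualify the second candidate. Evidence for shared display is sparse, so I will check with two-color staining. I will coat plates with whichever variant passes staining, binding and disruption together.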